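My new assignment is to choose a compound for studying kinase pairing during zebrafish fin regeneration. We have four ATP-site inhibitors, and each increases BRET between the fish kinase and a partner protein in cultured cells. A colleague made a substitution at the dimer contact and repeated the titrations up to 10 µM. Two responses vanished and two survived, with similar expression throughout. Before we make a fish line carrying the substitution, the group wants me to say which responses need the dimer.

What worries me is that the substitution could have changed two things, pairing and drug affinity. The contact can influence the pocket's conformation, so the two silent compounds may simply bind poorly now. BRAF R509H has this problem with some inhibitors. I have no evidence either way for our fish protein, and will have to measure all four compounds.

Binding comes first and gets most of my effort. I'll purify both kinase domains and set up time-resolved FRET with a europium anti-tag antibody and a fluorescent ATP-site tracer. Each domain needs its own tracer Kd, since that may have changed too. Inhibitor titrations then give me Ki = IC50 / (1 + [tracer]/tracer Kd). If an IC50 lands near the protein concentration, I'll repeat with less protein, because depletion could make unequal affinities look alike.

Next I'll follow dimerization of both versions by cellular BRET over the full dose range. The surviving compounds might be pulling the mutant together anyway.

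Then I'll tabulate mutant over wild type for Ki, dimer EC50 and partner EC50, with raw amplitudes alongside. Any weakened binder gets proportionally higher doses, where tolerated, in case its curve has just moved off my plate.

My rule will be that affinity must hold and dimers must disappear. Only then does a vanished response argue for dependence or a surviving one for independence. Even if the cellular shift dwarfs the Ki shift, I'll need comparable occupancy in cells before trusting it. I won't use a purified-domain ratio as a correction factor.

Finally, I'll see whether a dimer-strengthening substitution lifts partner BRET without drug, and whether dimer and partner potencies track across compounds. Those checks can only point to a contribution.

If no substitution meets my rule, I'll give the group the responses and tell them the question is still open.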